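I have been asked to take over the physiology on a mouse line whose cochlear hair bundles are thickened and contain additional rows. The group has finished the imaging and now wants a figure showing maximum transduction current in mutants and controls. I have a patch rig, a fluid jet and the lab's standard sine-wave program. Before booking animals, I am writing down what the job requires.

A quick figure could show equal currents when the mutant's are actually larger. Its bulky bundles may move too little to engage every row, and if I compensate with more pressure, I risk separating the rows and destroying transduction. Even a plateau would not settle the matter. I need to recruit more current while keeping the oscillation gentle.

First, I will rewrite the program as a burst, a sustained offset toward the tall edge, and a matching burst. Five cycles at 50 Hz and a 100 ms offset are reasonable guesses, with sweeps several seconds apart.

Next come pilots, to find where rows start separating and whether the second burst works better on top of the offset or just after it. Both genotypes then get the same timing.

For each cell, I will bring up the sinusoid under visual control, stopping when the current levels out or I approach my safety limit. From there, only the offset changes. I will begin at roughly a quarter of the sinusoid's peak and edge upward until the second response gains nothing more, always keeping the bundle together.

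My measurements will be the mean peak-to-peak currents, I1 and I2, and their ratio, R = I2/I1. All three get reported by genotype, with the biggest repeatable current as the estimated maximum. If R exceeds one, the first burst probably missed current. If it sits near one and the peaks are flat, saturation is plausible. If it falls below one, I should suspect adaptation, rundown or injury.

I also need burst pairs with no offset, in case repetition alone changes the response. With a held offset, I must see channels close on the negative swing. Each recording ends with a repeat of a small stimulus. Anything after splitting or lasting current loss gets discarded, and unsaturated responses become lower bounds.

Support for this approach is slim, limited to immature inner hair cells of a single mutant, so my own ratios must tell me the gain. I cannot claim that additional current locates the channels or accounts for them all.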